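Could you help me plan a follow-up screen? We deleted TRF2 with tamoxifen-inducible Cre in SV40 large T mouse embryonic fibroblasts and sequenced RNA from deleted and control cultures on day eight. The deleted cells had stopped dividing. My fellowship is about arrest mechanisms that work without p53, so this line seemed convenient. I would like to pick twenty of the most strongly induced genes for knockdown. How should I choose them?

A list taken straight from the top would probably put ordinary p53 targets into your p53-independent screen. Large T restrains the protein but leaves the gene, and days of signaling from uncapped telomeres can outweigh that restraint. Expect Cdkn1a near the top, with Mdm2 up by a less certain amount.

Before ordering reagents, confirm that TRF2 and RAP1 declined. Then rank all genes by their signed test statistic and test enrichment of the Hallmark p53 set and a senescence set. Check Cdkn1a, Mdm2 and Gdf15 by qPCR against undeleted controls. You need their agreement because Cdkn1a can rise without p53.

If the pathway is up, set known targets aside and treat the remaining candidates as provisional, since they could still lie downstream of p53. Expression alone cannot establish what the arrest depends on. Knock out Trp53 in your line, repeat the deletion, and see whether the cells still arrest. If they do, choose your twenty from the genes that remain induced.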